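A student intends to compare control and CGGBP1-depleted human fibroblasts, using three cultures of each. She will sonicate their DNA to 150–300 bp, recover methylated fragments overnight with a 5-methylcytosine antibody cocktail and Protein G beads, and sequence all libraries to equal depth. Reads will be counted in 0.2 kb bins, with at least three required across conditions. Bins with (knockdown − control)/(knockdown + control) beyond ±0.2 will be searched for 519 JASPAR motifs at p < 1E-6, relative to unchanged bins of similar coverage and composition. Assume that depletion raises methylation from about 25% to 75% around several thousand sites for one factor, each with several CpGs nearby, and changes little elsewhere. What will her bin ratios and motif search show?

Immunoprecipitation recovers fragments according to how many methylated cytosines they carry. If recovery is proportional, a rise from 25% to 75% triples the reads, giving a ratio of (3 − 1)/(3 + 1), or +0.5. Since little changes elsewhere, equal sequencing depth provides a fair baseline.

Antibody saturation could compress that difference if control fragments were already captured efficiently. However, crossing +0.2 requires only a 1.5-fold gain. With several CpGs, a typical fragment goes from about one methylated site to three or four, a range in which recovery should still rise substantially. Saturation is unlikely to erase the signal.

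Counting noise is a larger nuisance. With ten reads across both conditions, an unchanged bin has a ratio with a standard deviation of roughly 0.3, so many bins will cross either threshold by chance, probably far outnumbering the real ones. These dilute the enrichment but should not favour any motif against a background matched for coverage and composition. Thousands of true sites concentrated on the positive side should remain detectable.

The motif threshold also matters if it applies to individual matches. At 1E-6, chance gives at most roughly 400 matches per million bins, so even several hundred additional true matches would stand out. However, motifs shorter than about ten bases generally cannot reach that threshold and would need a looser one. That limit does not apply if the threshold refers to enrichment.

She should see affected bins shifted to roughly +0.5, with scatter and perhaps some compression, against a broad background centred near zero. Provided its motif is in the collection and can meet the threshold, the factor should be enriched in the bins gaining methylation, possibly alongside relatives with similar motifs, with no corresponding enrichment in the bins losing it.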